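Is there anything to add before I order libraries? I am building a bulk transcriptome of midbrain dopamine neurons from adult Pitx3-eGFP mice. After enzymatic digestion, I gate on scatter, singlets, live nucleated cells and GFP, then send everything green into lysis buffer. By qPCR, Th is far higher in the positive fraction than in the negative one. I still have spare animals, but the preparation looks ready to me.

Add a second marker of dopamine identity, and check your sorted cells against intact tissue. Pitx3 also labels neurons with little dopamine transporter (Dat, or Slc6a3), about half of which lack dopamine machinery. Dat-low cells are around a tenth of the labelled population in sections but can be the majority after adult isolation. A quarter or more of your lysate could thus be non-dopaminergic and still pass that qPCR.

Ideally, cross in a Dat-Cre-driven red reporter and take double-positive cells, stating that this leaves out Th-positive, Dat-low neurons. If you only have GFP, index-sort and sequence single cells, then sum counts per mouse from clusters co-expressing Th, Slc18a2 and Slc6a3. Keep Dat-low clusters apart.

Either way, score individual sorted cells, and count GFP, TH and Slc6a3 overlap in age-matched sections reaching the midline. For a group with sorted fraction s and tissue fraction t, relative recovery is [s/(1−s)]/[t/(1−t)]. Its usual size is not well established, so calculate your own. Label your existing lysates as Pitx3-expressing neurons.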